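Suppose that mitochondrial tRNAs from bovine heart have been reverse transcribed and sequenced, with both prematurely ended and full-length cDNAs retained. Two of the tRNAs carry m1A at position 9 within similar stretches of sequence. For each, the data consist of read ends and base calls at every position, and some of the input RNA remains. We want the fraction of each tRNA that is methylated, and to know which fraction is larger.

Begin with N cDNAs that reach the site's 3′ neighbour. A fraction a end there, leaving N(1 − a) to cover the site. A fraction m of these carry a mismatch. The visibly affected share is therefore

s = a + (1 − a)m.

Now consider a methylated template. The enzyme can stop, insert a wrong base, or insert the correct T and continue. The last outcome is indistinguishable from copying ordinary adenosine. Let d be the probability of either visible outcome and f the occupancy. If stopped and read-through products are recovered equally, then

s = fd.

This requires that m1A causes the signal. Other modifications can mimic it, so confirm the assignment and correct s for background, ideally using material lacking the methyltransferase.

Since d cannot exceed one, s ≤ f ≤ 1. For two sites,

s₁/s₂ = (f₁/f₂)(d₁/d₂).

Reading the signal ratio as an occupancy ratio thus assumes d₁ = d₂, which similar flanking sequence does not guarantee. As pure arithmetic, s = 0.3 fits both f = 0.3 with d = 1 and f = 0.9 with d = 1/3. Even the order of the sites is undetermined. N has cancelled, so deeper sequencing cannot help. Mixtures of short modified and unmodified oligonucleotides yield a slope equal to their own d, which need not be that of the native tRNA.

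We must therefore obtain f separately. From the remaining input, isolate each tRNA, or single-site fragments if it has several m1A residues, because digestion pools them. Quantify nucleosides by LC-MS with an isotope-labelled internal standard. Then

f = (m1A/A) × n,

where A is total adenosine and n is the number of adenosine positions per molecule. Expect around 10% error, and check that separate sites sum to the whole-molecule value.

Compare these f values, and retain d = s/f only for the same site and protocol. Evidence on how much d varies is sparse, and calculating it for both sites tests the matter directly.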